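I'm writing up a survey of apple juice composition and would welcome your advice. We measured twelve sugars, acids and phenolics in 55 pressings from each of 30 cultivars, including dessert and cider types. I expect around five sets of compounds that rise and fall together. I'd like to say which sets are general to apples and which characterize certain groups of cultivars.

Each pressing reflects influences such as ripening, which shift several compounds at once, plus assay noise. Some influences act alike in every cultivar, while others do not. A PCA of one cultivar tangles both kinds with that noise, so even an exactly shared pattern frequently scores below .95 congruence after rotation.

Estimate the general patterns from all cultivars at once, then ask how much fit their equality sacrifices.

Autoscale each cultivar and approximate it by Fᵢ[C, Bₖ]ᵀ, with 5−s general columns C and s columns Bₖ for its cluster. Starting from pooled and residual PCAs, alternate two updates. Scores become √55·UVᵀ, where UDVᵀ is the SVD of that cultivar's data times [C, Bₖ]. Loadings come from regression on scores, overall for C and clusterwise for Bₖ. Reallocate cultivars by fit, use 25 random starts, and choose the cluster count by a scree test at s = 5.

Record explained variance R(s) from zero to five. Favor the peak of [R(s)−R(s−1)]/[R(s+1)−R(s)], examining both extremes visually. Report C as general, but compare nearby models, since closely resembling cluster patterns can merge.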